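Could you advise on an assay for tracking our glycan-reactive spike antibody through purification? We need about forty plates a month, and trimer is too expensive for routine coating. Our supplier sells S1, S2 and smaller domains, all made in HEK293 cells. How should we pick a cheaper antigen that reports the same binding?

You are choosing among nested pieces, where it is tempting to let the bigger ones speak for their contents. But a longer fragment can fail where a shorter one works, perhaps through differences in accessibility or glycan maturation. If you tried only S1 and S2 and both failed, you might keep paying for trimer while a usable domain sat in the catalogue.

An antibody can ignore S1 and still bind its N-terminal domain strongly, even from the same host, though nobody knows how often. So titrate on trimer, both subunits, and the N-terminal and receptor-binding domains at once.

A positive domain might offer glycans that the antibody doesn't need on whole spike. Before claiming that it reports the same binding, knock out every N-linked site in turn, including those with complex glycans. Then check that the damaging knockouts, alone and combined, also weaken binding to soluble trimer.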